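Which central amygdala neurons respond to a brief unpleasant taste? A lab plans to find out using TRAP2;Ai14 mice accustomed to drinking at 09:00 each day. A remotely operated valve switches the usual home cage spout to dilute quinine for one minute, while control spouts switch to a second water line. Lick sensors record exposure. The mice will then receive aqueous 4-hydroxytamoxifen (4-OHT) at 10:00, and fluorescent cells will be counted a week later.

Fos-driven tagging can mark any neuron that contains CreER while 4-OHT is present, whatever caused that neuron to fire. Labeling at delay t is thus roughly B + D(t) + S(t), where B is background, D comes from delivering the stimulus, and S comes from the stimulus itself. Controls provide B + D(t).

Early dosing causes trouble when D is large. With injected formalin, for example, restraint and puncture excite the central amygdala. Because formalin activity outlasts that response, waiting about five hours reduces D while retaining S.

Here the quinine arrives through a familiar spout, and nobody touches the mouse to deliver it. D is effectively zero. Routine drinking and the 4-OHT injection belong to B, and that injection would accompany dosing at any hour. The stimulus-related share reduces to S/(B + S), which is greatest when S is greatest. Since the target is a brief taste response, a long wait would only lose signal. The planned 10:00 dose, near peak Fos, is appropriate.

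1. Accustom the animals to handling for five days. Keep them in individual cages from three days before labeling through one day afterward, and use no general anesthetic during labeling.
2. Switch the valves at 09:00, and confirm from the lick records that each mouse sampled the liquid.
3. At 10:00, give 50 mg/kg 4-OHT intraperitoneally from a fresh 5 mg/mL preparation in saline containing 5% DMSO and 5% Tween-80.
4. After a week, measure labeled cells per unit area in each subdivision and hemisphere, using equivalent rostrocaudal planes.
5. Establish that primary visual cortex labeling is unaffected by quinine, then calculate amygdala density divided by visual cortex density for every animal.
6. Compare these ratios between quinine and water groups, using mice as replicates.

An excess in the quinine group can be read in the ordinary way, as recruitment by the unpleasant taste.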